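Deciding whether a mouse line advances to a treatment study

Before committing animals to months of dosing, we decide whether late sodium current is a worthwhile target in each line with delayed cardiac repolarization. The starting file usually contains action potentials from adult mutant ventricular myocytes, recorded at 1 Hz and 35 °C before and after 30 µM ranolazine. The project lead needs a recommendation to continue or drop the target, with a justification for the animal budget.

The usual rule is to continue if ranolazine shortens APD90 and stop if it does not, but this can discard a valid target. In mouse myocytes, 30 µM ranolazine prolongs APD90 even as it inhibits late current. Having almost no IKr does not protect the cells from this effect, which presumably involves other, unidentified targets.

1. Base the recommendation on new recordings with 10 µM eleclazine. Its greater selectivity makes shortening a better test of whether late current delays repolarization.
2. Treat wild-type littermate cells too. They are also expected to shorten, possibly by a similar percentage, so a mutant response does not by itself show that late current explains the disease.
3. Establish block at the concentrations used for action potentials, because a negative result means little without it. Every ten seconds, deliver a one-second pulse from −120 to −20 mV. Subtract the trace obtained with N-methyl-D-glucamine in place of external sodium, integrate between 350 and 800 ms, and divide by capacitance. The predrug values also show whether the mutant has excess late current.
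4. Compute 100 × (drug APD90 − baseline APD90)/baseline APD90 per cell, since starting durations vary. Add APD90 − APD25 to capture changes restricted to late repolarization.
5. Include vehicle recordings of matching duration, because drift can imitate either response.
6. Recommend continuing when the line has excess late current and eleclazine both inhibits it and shortens APD90 beyond vehicle. Ranolazine prolongation should not veto that decision. Reconsider the target if confirmed selective block leaves APD90 unchanged in an adequately precise experiment.
7. Budget for a pilot first. Support for these drug responses is limited to a small amount of isolated-cell work, and intact hearts beating at natural mouse rates may respond differently. Make no prediction for patients from this file, because human repolarization relies on different currents.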